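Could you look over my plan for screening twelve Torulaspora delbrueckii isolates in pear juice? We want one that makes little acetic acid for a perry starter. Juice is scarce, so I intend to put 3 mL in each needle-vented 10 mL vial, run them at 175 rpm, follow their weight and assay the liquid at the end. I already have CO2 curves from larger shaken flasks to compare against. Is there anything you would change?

Yes, raise the fill to 5 mL and stop shaking. For Saccharomyces in grape must, this gives tighter replicates than either shaken fill. Although shaking 5 mL often reduces acetic acid, shaking 3 mL lifts both it and acetaldehyde far above normal wine concentrations, probably through excess aeration. Your flask comparison could miss that, as mean CO2 curves can agree regardless.

Findings vary between laboratories, and your species and juice need their own check. Pilot four isolates with six replicates per setup, calculate 100 × SD / mean for each isolate and trait, and favor the setup with lower values.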